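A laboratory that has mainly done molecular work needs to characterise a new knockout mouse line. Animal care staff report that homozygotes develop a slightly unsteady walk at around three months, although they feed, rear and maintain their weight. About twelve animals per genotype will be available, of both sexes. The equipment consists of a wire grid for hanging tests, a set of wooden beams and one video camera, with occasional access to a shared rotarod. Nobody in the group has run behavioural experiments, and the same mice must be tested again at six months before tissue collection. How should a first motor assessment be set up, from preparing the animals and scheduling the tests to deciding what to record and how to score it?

I would make beam walking the main test, since it is sensitive to mild unsteadiness, and add footprints for gait and grid hanging for strength. Include the rotarod only if you can book it at both ages. Confirm ethical approval, use wild type littermates balanced for sex, and have someone code the animals so that testing and scoring are blind. Practise on spare mice first.

Handle the animals for a few minutes daily for a week. Test at the same time of day after 30 minutes of room acclimatisation, with genotypes interleaved, males before females, and equipment cleaned and dried between mice.

On days one and two, train them to cross 80 cm of a wide beam, about 50 cm above padding, into a dark box. On day three, film three crossings each on roughly 12 mm and 6 mm beams, with a mirror showing the far side. Count hind foot slips, defined beforehand as the paw dropping below the top surface, and record crossing time and falls.

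On day four, record weight and hindlimb clasping during ten seconds of tail suspension. Paint the paws with nontoxic paint and walk each mouse along a paper runway to measure stride length and stance width. On day five, film three inverted grid hangs, 35 cm above padding, with a 120 second cutoff and ten minute rests. Latency may be normal, so also score pauses of about a second or more and hindlimb releases (hind paws off, forepaws holding), both per minute of hanging. Keep releases separate from errors, since healthy mice sometimes hang by their forelimbs as they climb, while unsteady but strong ones may cling and pause. This reading is provisional, so check both scores against beam slips within each genotype.

Any rotarod testing can follow the next week, accelerating from 4 to 40 rpm over five minutes, with three trials daily for three days.

Choose slips per crossing as the primary outcome in advance, and have a second person score a subset. Treat the mouse as the experimental unit and analyse genotype and age with a mixed model, including sex, although these numbers will only reveal large sex differences.

At six months, repeat everything, including training, before collecting tissue. Photograph the setup and keep the same beams, because small changes in surface can look like progression.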